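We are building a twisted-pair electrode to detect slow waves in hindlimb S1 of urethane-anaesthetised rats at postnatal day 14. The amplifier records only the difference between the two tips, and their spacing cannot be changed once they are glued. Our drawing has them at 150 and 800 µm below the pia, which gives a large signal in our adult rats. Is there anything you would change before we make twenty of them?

Your lower tip sits almost exactly where a 14-day-old rat has its weakest delta signal. At this age, waves reverse gradually around 750–900 µm, in layers IV–V, and are most negative in layer VI. Your pair works in adults because their waves reverse near 400 µm and peak in layer V. The pups' layers are already about as thick, but their middle-layer synaptic currents are immature, so shortening the electrode would make matters worse.

Redraw it with tips at roughly 200 and 1,500–1,600 µm. Treat these as anatomical estimates, since the supporting evidence is sparse.

Before gluing, run a linear probe through the cortex of several pups of the same age, using a neck reference. Compute mean squared voltage at 0.5–3 Hz against depth from the pia, find the trough, and confirm that the sign changes across it. Make sure your tips comfortably bracket the median trough and its spread, then check their layers from shrinkage-corrected tracks. Even with good placement, expect much smaller signals than in adults.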